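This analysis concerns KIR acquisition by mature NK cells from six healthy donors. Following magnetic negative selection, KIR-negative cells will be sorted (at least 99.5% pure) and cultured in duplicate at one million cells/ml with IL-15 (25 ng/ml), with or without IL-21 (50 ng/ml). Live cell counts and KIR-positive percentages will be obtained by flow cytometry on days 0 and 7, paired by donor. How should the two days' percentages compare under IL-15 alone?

I start with at most 5,000 KIR-positive contaminants per million cells. IL-15 drives proliferation and can switch on KIR expression in previously negative NK cells, so I need to compare that route with contaminant outgrowth. To reach even 10%, the contaminants would need about a twentyfold growth advantage, or over four extra doublings. After an initial lag, a week allows roughly two to four divisions in responding cells, and KIR-positive cells generally divide more slowly than the CD56-bright cells enriched in the negative fraction. Selective death would require losing about 95% of the negative cells, which the live counts would reveal. Neither explanation is likely.

Could the stimulus or medium run out first? IL-15 at 25 ng/ml is roughly 2 nM, or a million molecules per starting cell, against receptor numbers of the order of thousands. Uptake and decay will reduce it, but there should be enough for several days of strong signalling. A two- to fourfold expansion from one million cells/ml could exhaust the medium late in the week, so feeding is sensible. That would limit the size of the rise without erasing KIR already acquired, since expression is fairly stable.

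I expect the KIR-positive percentage under IL-15 alone to be clearly higher on day 7, rising from 0.5% or less to roughly 5–20%, with donors differing in magnitude and most cells remaining negative. Provided the same antibody panel defines KIR at sorting and readout, I would interpret that mainly as new expression by previously negative cells.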